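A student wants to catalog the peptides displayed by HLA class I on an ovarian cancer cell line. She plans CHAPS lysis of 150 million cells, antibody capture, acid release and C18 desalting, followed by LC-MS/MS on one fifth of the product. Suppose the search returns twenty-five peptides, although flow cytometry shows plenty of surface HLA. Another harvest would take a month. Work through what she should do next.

Question 1. Does the short list show that she started with too few cells?

It does not. C18 removes salts but carries over detergents and polymers. These leave the analytical column alongside peptides, reduce their ionization and compete with them for selection for fragmentation. An eluate that looks nearly empty can therefore still contain hundreds of identifiable peptides. Her count cannot distinguish scarce peptides from masked ones, and a larger harvest would go through the same inadequate cleanup.

Question 2. How should she treat the remaining four fifths?

She should use hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA), which holds peptides while the contaminants wash away. It works on material that has already been through C18.

She packs 10 µl PHEA (12 or 20 µm, 200 Å) over glass fiber in a tip, spinning at 350g for 1 minute. She rinses it successively with 100 µl each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Two passes of binding solvent then equilibrate the bed.

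Next she dries her eluate, dissolves it in 10 µl of 200 mM ammonium formate, adds 90 µl acetonitrile and loads it. She washes with 100 µl binding solvent and elutes twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid. Finally, she dries the product and redissolves it for injection.

Question 3. What should she expect, and what does that mean for the harvest?

In heavily contaminated class I preparations from cell lines, PHEA yields around three times as many identifications as C18, with the gain differing between samples. She should expect a cleaner run and a longer list. Should the list stay short, overlapping detergent peaks or polymer ladders, spaced 44 Da apart for polyethylene glycol, call for a fresh PHEA tip. She should put off the harvest and clean and rerun the eluate she has.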